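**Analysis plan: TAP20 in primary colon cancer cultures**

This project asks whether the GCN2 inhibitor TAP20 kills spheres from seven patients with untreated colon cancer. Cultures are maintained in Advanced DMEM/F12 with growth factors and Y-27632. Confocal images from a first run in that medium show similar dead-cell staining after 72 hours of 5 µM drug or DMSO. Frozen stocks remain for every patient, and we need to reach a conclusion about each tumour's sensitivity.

The primary analysis will compare the drug's effect in the presence and absence of Y-27632. This ROCK inhibitor is added to keep cells alive and can abolish the very death we are measuring. More replicates would share that bias. Because the evidence is narrow and results elsewhere are mixed, we will test for interference in each culture.

1. Spheres will form for about three days before Y-27632 is washed out. The necessary washout time is unknown, so we will record ours. Medium will remain rich, because internal nutrient gradients can make cores depend on GCN2.
2. Each patient will have four arms: DMSO, TAP20, DMSO plus Y-27632, and TAP20 plus Y-27632. We will check that withdrawal alone is tolerated and that size and compaction match.
3. At 72 hours, we will stain live and dead cells and outline core and rim separately. Corrected dead-cell fluorescence equals integrated density − (object area × mean background). Each drug arm will be compared with its own vehicle. Excess death seen only without Y-27632 will indicate masking.
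4. We will determine TP53 status and run responsive wild-type spheroids alongside, since mutant or null tumours may survive regardless of washout.
5. Cleaved caspase-3 staining will be used to confirm core apoptosis.
6. Where spheres stay negative, we will verify that TAP20 prevents ATF4 induction on starvation. Glutamine restriction cannot serve as a killing control, because laboratories differ on whether inhibition then harms or protects cells. Any exploratory run will include a starved vehicle arm, assess both directions, and require knockdown before attributing death to GCN2.
7. Growth will be measured separately, since GCN2 can support proliferation independently of ATF4. Compounds differ here, so knockdown will provide the check.

Until the four arms are analysed, each record will read “no killing detected in the presence of Y-27632; sensitivity undetermined.”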